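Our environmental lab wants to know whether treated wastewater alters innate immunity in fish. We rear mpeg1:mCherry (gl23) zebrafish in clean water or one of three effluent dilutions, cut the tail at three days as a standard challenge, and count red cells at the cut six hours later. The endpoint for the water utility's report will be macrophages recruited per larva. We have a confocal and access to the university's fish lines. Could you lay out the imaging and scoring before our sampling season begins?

The most important change is to add a neutrophil reporter. The gl23 line labels some neutrophils as well as macrophages, so effluent that only increased neutrophil recruitment could be reported as stimulating macrophages.

1. Cross your fish to mpx:GFP (i114) and use larvae with both transgenes. Keep siblings with one transgene as imaging controls.
2. Use those siblings to set thresholds and check bleed-through, then collect red and green stacks through the full thickness of each tail.
3. Count between the end of the caudal vascular loop and the cut in every fish.
4. Work slice by slice, separating overlapping cells. Assign each to red-only (R), green-only (G) or double-positive (D). Both colors must fill one outline for D. A red cell holding green fragments belongs in R.
5. For each larva, report R as macrophages and G + D as neutrophils.
6. For clean water and every dilution, calculate the overlap, D/(R + G + D), and the relative error of a red count, D/R.

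The evenly double-labeled cells go with the neutrophils because they share their shape, movement and dependence on Cxcr1/2. Check this in a short movie, where they should look rounder and travel faster and straighter than red-only cells. Before telling the utility that macrophages are affected, confirm the effect with a csf1r reporter, leaving out pigment cells.

At six hours, expect roughly one labeled wound cell in seven to be double-positive, which can inflate the macrophage count by around a third. With the swapped pair, mpeg1:GFP and mpx:mCherry, expect nearer one in fifty. These estimates rest on limited evidence, and effluent could shift the proportion, so measure it in each exposure group instead of subtracting a standard amount.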